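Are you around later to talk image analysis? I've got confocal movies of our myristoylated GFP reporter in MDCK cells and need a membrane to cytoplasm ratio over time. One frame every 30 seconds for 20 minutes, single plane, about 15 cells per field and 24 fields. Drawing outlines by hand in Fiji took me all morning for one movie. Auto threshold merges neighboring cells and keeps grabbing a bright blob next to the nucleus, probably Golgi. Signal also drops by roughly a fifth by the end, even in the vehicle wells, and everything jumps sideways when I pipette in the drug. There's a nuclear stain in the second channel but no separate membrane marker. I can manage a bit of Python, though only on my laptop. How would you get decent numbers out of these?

I'd use Cellpose in Python, giving it both GFP and nuclei to separate neighbors. First correct the jump with scikit-image's phase cross-correlation on the nuclei, applying the shifts to both channels. On a laptop, segment every fifth frame, reuse masks if cells barely move, and link them by overlap.

Measure membrane in a roughly three-pixel boundary band. For cytoplasm, shrink the mask well clear of that band, exclude the nucleus and bright Golgi region, and take the median. Subtract background before dividing. Uniform bleaching largely cancels in the ratio, which your vehicle wells will check.

Normalize each cell to its predrug baseline, drop frames blurred by pipetting, and summarize by well, since neighbors share membranes. Compare against your hand-drawn movie before running the rest overnight.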